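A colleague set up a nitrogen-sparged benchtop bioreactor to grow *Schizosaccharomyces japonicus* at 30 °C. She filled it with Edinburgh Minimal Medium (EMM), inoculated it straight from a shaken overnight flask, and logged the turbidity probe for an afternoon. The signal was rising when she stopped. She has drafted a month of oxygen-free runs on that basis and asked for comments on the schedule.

The afternoon trace cannot yet justify the schedule. Lipids made during the overnight allow several divisions after oxygen is removed, even in the obligate aerobe *S. pombe*.

She was right to leave out sterols, since *S. japonicus* manages with hopanoids. EMM is also a reasonable candidate, being capable of supporting approximately aerobic rates under anoxia at 37 °C. Reports from different laboratories conflict, however. Whether temperature explains this is untested, so she should neither write off 30 °C nor count on 37 °C.

I recommend a pilot in the reactor itself. She should grow the seed in deoxygenated EMM to the end of exponential phase, transfer it without admitting air, and log a complete curve at her production settings. She also needs anaerobic yeast extract with supplements (YES) as a positive control, both media in air, and a matching *S. pombe* run to reveal oxygen entry. Should her strain fail only in anaerobic EMM, she can move to either tested substitute, YES or buffered, supplemented yeast nitrogen base. The measured lag, doubling time and plateau should then set her calendar.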